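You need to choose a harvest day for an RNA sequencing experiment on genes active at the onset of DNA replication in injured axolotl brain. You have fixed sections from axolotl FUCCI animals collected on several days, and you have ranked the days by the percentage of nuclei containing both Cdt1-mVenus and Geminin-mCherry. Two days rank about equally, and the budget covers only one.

The tie may hide different phases, because these probes overlap at G1/S and again at G2/M. Repeat both days with EdU present until fixation, long enough to span G2 and mitosis. Double-positive nuclei lacking EdU are G1/S, while those containing it have already replicated and are G2/M. Choose the day when unlabeled double-positive nuclei make up more of the tissue.

Extend labeling if mitoses lack EdU, and cut it back if many mVenus-only nuclei have it. Experience elsewhere is mixed, so confirm both overlaps by watching your own cells cycle.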